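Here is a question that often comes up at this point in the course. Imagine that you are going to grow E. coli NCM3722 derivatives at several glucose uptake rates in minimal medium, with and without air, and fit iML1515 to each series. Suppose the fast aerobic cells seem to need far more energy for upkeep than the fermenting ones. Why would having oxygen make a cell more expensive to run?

The cause is unsettled, but the pattern in this system is clear. Fitted maintenance rises to about 70 millimoles of ATP per gram dry weight per hour in air, and stays around 20 without it.

Remember that nobody measures upkeep in this experiment. You calculate ATP production, subtract the explicit costs, and name the remainder maintenance. Assume a generous respiratory yield and the remainder grows. Swap the model's proton-pumping NDH-I for non-pumping NDH-II, and the aerobic estimate drops by about 40 percent, still roughly double the anaerobic one in fast growth. So cells may respire less efficiently than we assume. They may also really make extra ATP and burn it in futile cycles. Neither has been shown to be the cause.

Happily, the remedy is the same either way. Results differ between labs, so take one fast anaerobic culture, close oxygen, fix its growth and succinate secretion, and see whether your aerobic parameters predict its glucose uptake. If they don't, refit both slope and intercept across several anaerobic growth rates.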